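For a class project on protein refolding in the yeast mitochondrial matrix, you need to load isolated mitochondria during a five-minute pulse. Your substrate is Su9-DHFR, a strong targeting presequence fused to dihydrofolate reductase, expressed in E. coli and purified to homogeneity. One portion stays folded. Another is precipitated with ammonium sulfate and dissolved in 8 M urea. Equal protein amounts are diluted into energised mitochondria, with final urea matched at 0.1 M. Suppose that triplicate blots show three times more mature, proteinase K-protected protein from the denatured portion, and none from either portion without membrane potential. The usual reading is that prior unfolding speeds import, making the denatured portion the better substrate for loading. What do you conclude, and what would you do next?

Mature size indicates cleavage by the matrix peptidase, protease protection indicates entry, and dependence on membrane potential ties both to genuine import. The issue is whether either preparation could mimic that combination or distort the threefold difference.

Urea could affect the membranes, but it is matched at a low 0.1 M. Aggregates formed on dilution might resist proteinase K, but they would remain precursor-sized and appear without a potential, which was not seen.

Folded DHFR is itself known to be fairly protease-resistant. A molecule stalled across the membranes might therefore leave a fragment near mature size. That would mainly inflate the folded portion's signal, so it cannot readily explain the denatured portion's advantage.

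The precipitate carries some ammonium sulfate into only one reaction. After the eightyfold dilution, however, this probably amounts to a few millimolar, which is small beside the salt in ordinary import buffers. Ammonia can cross membranes, but it accumulates in acidic compartments, whereas the energised matrix is alkaline. A threefold stimulation by this route is implausible.

DHFR might refold after dilution, but that would shrink the observed advantage. Urea might also expose a presequence that was buried or stuck in small aggregates. That would alter the explanation somewhat while leaving the useful result intact, namely more protein delivered within the pulse.

Finally, pretreatment could matter if the folded portion arrived in the matrix still folded. The import channels require DHFR to pass as an unfolded chain, so both portions must fold again inside. Starting with denatured protein therefore preserves the process the class wants to study. Because the protein is pure, there are also no lysate chaperones present in one portion and inactivated in the other.

The usual reading holds with good confidence. Prior unfolding very probably speeds import by removing the need to unfold DHFR at the mitochondrial surface, although the threefold figure describes five-minute yield and is not a rate constant. The next step is to load with the urea-denatured portion as planned and proceed to the refolding time course.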